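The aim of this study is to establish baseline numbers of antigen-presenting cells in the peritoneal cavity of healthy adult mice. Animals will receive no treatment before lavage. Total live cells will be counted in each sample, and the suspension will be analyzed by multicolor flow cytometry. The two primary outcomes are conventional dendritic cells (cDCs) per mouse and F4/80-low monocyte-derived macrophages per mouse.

Both outcomes depend chiefly on how cells positive for both CD115 and CD11c are allocated. This subset holds CCR2-dependent macrophages alongside apparent cDCs, so equating CD115 with macrophage identity would raise one outcome and lower the other by an equal number. We will allocate it by intracellular RELMα, since CD64 fails to divide it and CD206 divides it only partly.

Samples will be kept chilled during staining for viability, CD45, lineage (CD3, CD19, Ly6G and Siglec-F), Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. Fixation, permeabilization and RELMα staining will follow. A fluorescence-minus-one sample carried through the same procedure will define positivity.

Analysis will start from live, single, CD45+ lineage-negative events. After excluding F4/80-high macrophages and Ly6C+ MHCII− monocytes, we will divide F4/80-low MHCII+ events into quadrants. M will denote CD115+ CD11c− cells, whatever their RELMα level. C will denote CD115− CD11c+ cells, whatever their CD11b level. D will denote double-positive cells, and p will be their RELMα+ proportion, measured separately in every animal.

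Macrophages will equal M + pD, and cDCs will equal C + (1 − p)D. Each result will be divided by live singlet events and multiplied by the live cell yield. We will also report (1 − p)D as the estimated misassignment under a CD115-only rule.

Acceptable staining requires a clear RELMα signal in M and essentially none in C or in monocytes. Any Ly6C+ cells among RELMα− double-positives will be flagged as probable maturing monocytes and withheld from the cDC total. The double-negative quadrant will be tabulated, as it may indicate CD115 loss or contamination. Where RELMα is indistinct, macrophages will be given as M to M + D, and cDCs as C to C + D.

The evidence for this allocation is modest and confined to steady state. Testing dependence on CCR2 or Flt3L would provide independent confirmation.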